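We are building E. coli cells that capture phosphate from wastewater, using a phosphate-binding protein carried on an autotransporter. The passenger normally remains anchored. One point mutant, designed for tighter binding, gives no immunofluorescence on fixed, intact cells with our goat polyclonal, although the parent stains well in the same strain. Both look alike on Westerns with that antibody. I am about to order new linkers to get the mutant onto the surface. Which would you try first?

The usual response is to read this as failed export and redesign the construct, but that assumes your antibody recognizes the folded mutant. A single substitution can apparently conceal the epitopes of an exported, working passenger, even from a polyclonal. Your Western cannot exclude this, because it detects denatured protein. The effect is thinly documented, so check your own cells before ordering anything.

First, incubate live, intact cells at 10^9 cells/mL with 20 µg/mL proteinase K at 37°C. Pick a time that strips the parent passenger but leaves a protease-sensitive periplasmic marker. Stop digestion, then blot treated and untreated samples with your goat antibody.

Next, put triple FLAG near each passenger's C terminus, clear of the mutation. Check that expression holds, and co-stain for tag and passenger beside untagged and export-defective cells.

If the band is shaved away or the tag stains, ideally both, keep your linker and measure phosphate capture. Redesign only if the mutant lacks surface tag, is not released, and is digested only after permeabilization. Conflicting results leave the question open.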